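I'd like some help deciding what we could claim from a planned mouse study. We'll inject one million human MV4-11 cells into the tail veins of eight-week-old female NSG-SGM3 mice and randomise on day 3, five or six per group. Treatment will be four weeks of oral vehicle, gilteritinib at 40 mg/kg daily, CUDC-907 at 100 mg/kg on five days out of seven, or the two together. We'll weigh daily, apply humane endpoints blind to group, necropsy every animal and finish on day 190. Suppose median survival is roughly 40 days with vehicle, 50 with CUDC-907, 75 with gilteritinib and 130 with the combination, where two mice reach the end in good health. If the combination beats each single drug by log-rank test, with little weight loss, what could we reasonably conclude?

Let's start with what a xenograft survival study needs from its host: the mice must stay permissive, so that longer life reflects control of leukaemia. Could they regain immunity and reject the cells? Some older scid strains become leaky with age, but ours also lack the common cytokine receptor gamma chain, leaving them without functional NK cells and with negligible lymphocyte recovery. Rejection would also have to favour one randomised arm to explain the result. We can set that aside.

Next, we rely on deaths being due to leukaemia and on long survivors having been engrafted. Randomising on day 3 means we haven't confirmed engraftment in each mouse, so an occasional poor injection is possible. However, MV4-11 engrafts reliably in this background, and the vehicle group will show our take rate. Even if both survivors were failed injections, a median near 130 days requires long survival in at least one other combination mouse. Necropsies, blinded endpoints and weights help us distinguish disease from toxicity.

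We should also ask what disease we are modelling. This is one FLT3-ITD line treated at low burden. The host's human IL-3 and GM-CSF can cushion cells against FLT3 inhibition, which could affect the size of the advantage, but all arms share that environment, so the comparison holds.

We could reasonably conclude that the combination prolongs survival beyond either drug alone at these doses in this model, and is tolerated as judged by weight and condition. Median survival gains about 90 days over vehicle, against 10 and 35 for the single drugs, and the benefit lasts well beyond the end of dosing around day 31. That is consistent with synergy, although these single dose levels don't formally establish it. We would describe the two mice as long-term survivors, and call them free of detectable leukaemia only if marrow and spleen test negative for human cells.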